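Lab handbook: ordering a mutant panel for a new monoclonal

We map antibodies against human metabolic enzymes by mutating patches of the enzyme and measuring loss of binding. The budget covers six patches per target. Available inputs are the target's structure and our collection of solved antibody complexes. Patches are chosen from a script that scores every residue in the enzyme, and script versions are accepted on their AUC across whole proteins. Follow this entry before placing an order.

1. Compute L(a) = log[p_epitope(a)/p_background(a)] for each amino acid, taking residues within 4 Å of antibody as epitope and all others, buried ones included, as background. Surface-versus-core composition supplies much of the signal.
2. Sum L over neighbours within a Cα distance k, starting near 22 Å and weighting by 1 − 0.8d/k at distance d. This captures each region's composition.
3. Blend in exposure afterwards, expecting little gain. It cannot fully replace what a surface-only background discards.
4. Order mutations at exposed positions in the best patches, because core substitutions risk misfolding.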